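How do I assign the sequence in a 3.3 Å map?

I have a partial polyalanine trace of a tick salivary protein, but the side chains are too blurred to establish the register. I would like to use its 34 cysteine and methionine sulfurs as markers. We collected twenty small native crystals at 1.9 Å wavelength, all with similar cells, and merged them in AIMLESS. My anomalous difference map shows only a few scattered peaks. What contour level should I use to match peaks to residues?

The usual move is to lower the contour until enough peaks appear, but that can anchor your sequence to noise. Sulfur differences are roughly 1%, and residual scaling errors may have swamped them before the map was calculated.

Redo the merge first. Put all twenty consistently indexed, unmerged data sets through phenix.scale_and_merge with Friedel mates apart, so that local scaling and anomalous weighting can protect the signal. If sweep lengths differ greatly, set minimum_datafile_fraction below your smallest-to-largest ratio of observation counts. Keep crystals whose individual anomalous correlation is around zero, and remove only truly non-isomorphous ones.

Inspect the result with phenix.anomalous_signal. An overall half-set anomalous correlation near 0.6 or higher is encouraging. If it stays weak, add long, low-dose sweeps, aiming for multiplicity in the hundreds and overall I/σ comfortably over 100.

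Now recalculate the map and match peak spacings along your trace to the cysteines and methionines. This approach has had little testing, so compare old and new maps using identical phases before you commit to a register.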